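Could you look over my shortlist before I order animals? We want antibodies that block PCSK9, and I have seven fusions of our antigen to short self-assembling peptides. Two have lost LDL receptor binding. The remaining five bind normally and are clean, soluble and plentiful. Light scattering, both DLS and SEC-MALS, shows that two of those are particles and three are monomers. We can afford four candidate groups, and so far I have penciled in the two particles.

That shortlist treats three usable proteins as failures. Apparent monomers can be far more immunogenic than unfused antigen, possibly because weak assemblies form in tissue, although the mechanism is unsettled. Here is my plan.

First, remove the two nonbinders and retain the other five, including their monomeric fractions.

Next, flow each fusion and unfused antigen over immobilized receptor at 200 nM for two minutes, and record fifteen minutes of SPR dissociation. Compare slopes of ln(response/starting response) against time across about six repeats, since any slowing may be slight.

If animals permit, put comparably labeled fusion and unfused antigen into opposite footpads and follow the popliteal nodes through 72 hours or longer. Stopping at 24 hours can invert the ranking.

Treat slower dissociation and longer retention as bonuses, because evidence that they predict immunity is slim. Pick four diverse peptides, monomers included, favoring small scaffolds in ties. Immunize beside unfused antigen with the same boundaries, dose and adjuvant. Measure receptor blocking, antigen titers and anti-scaffold titers, then see which screens agreed.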